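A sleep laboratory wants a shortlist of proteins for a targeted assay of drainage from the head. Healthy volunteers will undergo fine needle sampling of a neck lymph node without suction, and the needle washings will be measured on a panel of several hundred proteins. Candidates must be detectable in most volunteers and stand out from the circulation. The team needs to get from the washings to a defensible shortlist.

Most people would first compare the clearest, earliest washing with ordinary serum. Following the material into the tube shows why that loses candidates.

Suppose the needle collects a volume n of node fluid with protein concentration N, and a volume b of blood with concentration B. Flushing into a much larger volume V gives approximately

C = (nN + bB)/V.

The needle holds microliters and V is 1 mL, so dilution is around a hundredfold. For a protein scarce in blood, detection at limit L requires nN/V > L. Reducing b does nothing to meet that condition, whereas raising n does. Small, erratic recovery makes good candidates vanish in some donors, and second passes tend to recover more, more consistently.

A needle filled with a volume v of blood gives vB/V. Since b should not exceed v, this approximates the most that blood could contribute. Undiluted serum overstates that ceiling enormously. The procedure follows.

1. Sample one node twice using fresh 23G needles. Wash each through four times with 1 mL of ice-cold PBS, keeping all washings apart.
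2. Spin for five minutes at 400 g, freeze supernatants individually at −80°C, and merge only cells.
3. Measure the second pass's first washing, noting redness without excluding for it. Pooling later washings increases V while adding little protein.
4. Process an identical needle of finger-prick blood, flushed with 1 mL, alongside it. Optionally add 1:100 serum.
5. Apply one detection rule, and rank proteins by how many donors show them in aspirate but not control. Expect only a minority to appear in everyone.
6. Check that follicular helper T cells are enriched and monocytes, MAIT cells, and Vδ2 T cells are scarce.

The algebra cannot establish which pass recovers more, and the evidence is slight. Check both first washings for aspirate-only counts, abundance, and between-donor correlation. Shortlisting does not prove local secretion, and attribution to the head requires a comparison node from elsewhere.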